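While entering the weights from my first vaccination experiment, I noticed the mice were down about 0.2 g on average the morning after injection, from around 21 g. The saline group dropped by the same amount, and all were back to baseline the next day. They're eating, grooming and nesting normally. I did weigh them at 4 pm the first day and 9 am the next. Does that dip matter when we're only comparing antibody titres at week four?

No, that dip doesn't matter for your week four titres. A 0.2 g change is about 1% of body weight, well within normal daily variation from food, water and bladder contents. The saline group dropped equally, so nothing points to a vaccine effect, and the quick recovery and normal behaviour are reassuring. Handling or the different weighing times could account for a change that small.

Keep all the mice in the analysis, record the weights with their times, and continue your protocol's usual monitoring. From now on, weigh at the same time of day on the same balance, particularly around any boost, so that a real change is easier to spot.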